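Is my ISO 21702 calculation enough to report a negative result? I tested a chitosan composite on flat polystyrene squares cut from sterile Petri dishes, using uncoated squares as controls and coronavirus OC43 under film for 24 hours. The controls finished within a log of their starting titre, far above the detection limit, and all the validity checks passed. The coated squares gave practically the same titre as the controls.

The usual first move is to subtract the coated mean log₁₀ titre per cm² from the incubated uncoated mean, and that is correct here. Report the difference with its variability and the absolute titres, and say that you found no meaningful activity against OC43 after 24 hours of wet contact.

That subtraction becomes misleading when the material under the coating is active in its own right. Stainless-steel filter, for instance, can reduce recoverable OC43 by several log over a wet day, so a working coating may score zero against it. In that situation you would incubate plastic dishes in parallel to distinguish the metal's effect from ordinary decay, then try brief drying to see whether the metal's effect disappears.

Your squares are cut from the very plastic that would serve as the inert reference, and they retained ample infectious virus. Adding empty dishes would duplicate your controls, and there is no substrate effect for a drying test to get around. Go ahead and write it up, keeping the claim to the virus, material and exposure you tested.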